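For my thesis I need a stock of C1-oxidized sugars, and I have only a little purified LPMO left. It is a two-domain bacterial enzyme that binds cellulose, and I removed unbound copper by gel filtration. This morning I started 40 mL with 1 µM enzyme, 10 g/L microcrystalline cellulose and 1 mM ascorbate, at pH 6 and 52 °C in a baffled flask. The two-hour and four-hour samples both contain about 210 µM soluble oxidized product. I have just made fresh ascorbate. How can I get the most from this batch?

Hold the fresh ascorbate back from the main flask. Your reaction may well have lost its active enzyme while retaining enough reductant and cellulose to continue. If so, LPMO alone will restart it, whereas LPMO with another 1 mM ascorbate could give less product from your scarce protein. The probable reason is that surplus ascorbate generates hydrogen peroxide that injures the enzyme.

Start with the arithmetic. Your matching samples confirm that production has stopped. Each cut takes about one ascorbate, and 210/1,000 is only 0.21, far from the value near one that would point to depletion. Some oxidized ends remain on the cellulose, and some ascorbate is lost in side reactions, so this does not prove that the rest is available. The behavior is also documented for very few LPMOs, which makes a small check worthwhile.

Swirl the flask and take five 0.5 mL aliquots. The first gets no supplement. The second gets 1 µM fresh copper-loaded enzyme, and the third gets 1 mM ascorbate. The fourth gets both, and the fifth gets 10 g/L cellulose plus 1 mM ascorbate. This uses just one fortieth of the enzyme needed to redose the whole batch.

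Shake the aliquots under your original conditions for about 20 hours. Remove the solids by filtration, treat the liquid with an endoglucanase, and measure the oxidized dimer and trimer chromatographically. After correcting for added volume, subtract the value for the first aliquot from the others.

An increase in the second, with none in the third or fifth, shows that enzyme inactivation stopped the batch. Unless the fourth exceeds the second, use enzyme alone at 1 µM. Your main flask will have aged by then, so sample it after dosing to confirm that it responds. If it stays flat or stalls again, repeat the aliquot test, since ascorbate will become limiting at some point.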